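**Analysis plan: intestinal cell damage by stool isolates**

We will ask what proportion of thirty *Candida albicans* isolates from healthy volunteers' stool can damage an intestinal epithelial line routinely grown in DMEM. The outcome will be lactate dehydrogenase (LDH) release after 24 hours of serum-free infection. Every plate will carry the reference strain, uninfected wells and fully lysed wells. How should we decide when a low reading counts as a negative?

Negatives will be scored only after a medium check, because the vigorous reference cannot establish sensitivity to weaker strains. Vaginal isolates can filament poorly in shaken, serum-free DMEM, whereas most filament in buffered RPMI-1640. Whether this affects damage by stool isolates is unknown.

We will therefore pilot six isolates and the reference in both media, without serum or phenol red, at one yeast per 100 cells and one higher dose, using medium-matched controls. Clear, similarly ranked 24-hour signals will justify DMEM. If isolates cause damage only in RPMI and uninfected cells remain healthy, we will score the collection in RPMI.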